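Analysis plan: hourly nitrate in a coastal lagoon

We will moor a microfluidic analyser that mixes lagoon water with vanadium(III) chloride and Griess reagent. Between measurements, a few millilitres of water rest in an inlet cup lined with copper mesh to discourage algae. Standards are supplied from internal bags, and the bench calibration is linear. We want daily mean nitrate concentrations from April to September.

The mesh will be removed before data collection, because copper released into the cup enters the assay. Vanadium(III) converts Cu(II) to Cu(I), which impairs nitrate reduction and probably destroys the diazonium intermediate needed for colour. Interference starts around 2 µM copper, which a small volume standing against mesh can exceed within minutes. Readings could be roughly a third low while the bagged standards, which bypass the cup, remain perfect.

1. We will fit a 0.45 µm polyethersulfone filter with a plastic holder and guard, and establish its replacement interval on site.
2. Before accepting any biocidal part, we will draw the same freshly collected lagoon water through it and through the plastic inlet. Replicates will cover the local salinity range and include the hour-long wait.
3. We will calculate percentage bias as 100 × (candidate/plastic − 1) and reject parts whose shortfall exceeds replicate scatter.
4. At each service, we will compare a reading with a simultaneous bottle sample taken away from the inlet.

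Daily means will use only data from an inlet that passes these checks.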